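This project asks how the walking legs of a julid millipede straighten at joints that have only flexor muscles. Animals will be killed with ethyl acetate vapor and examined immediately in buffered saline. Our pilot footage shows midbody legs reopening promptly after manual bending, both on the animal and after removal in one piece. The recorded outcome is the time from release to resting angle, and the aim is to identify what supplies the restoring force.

Whole-leg recoil will not count as evidence of elasticity, because a narrow coxa can trap hemolymph that bending then pressurizes. We will inspect each coxal opening and compare matched bends in this order.

1. Attached legs will be filmed with and without raised trunk pressure.
2. Detached legs with intact coxae will be bent repeatedly. Times will be plotted against trial order, since gradual slowing may reflect leakage.
3. The coxa will be removed. This provides our primary comparison, with abrupt slowing indicating pressure within the leg.
4. One joint will be isolated by open cuts midway along both adjoining segments. Rapid extension here will support elasticity.
5. If it extends, its ventral membrane will be severed with the dorsal hinge preserved. Lost extension will implicate the membrane.

Marked slowing at stage 3 and failure at stage 4 will be reported as extension probably driven mainly by pressure generated locally during flexion. Times will not be converted into force shares. The approach has little validation and cutting damages tissue, so confirmation will require torque-angle measurements at controlled pressures.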